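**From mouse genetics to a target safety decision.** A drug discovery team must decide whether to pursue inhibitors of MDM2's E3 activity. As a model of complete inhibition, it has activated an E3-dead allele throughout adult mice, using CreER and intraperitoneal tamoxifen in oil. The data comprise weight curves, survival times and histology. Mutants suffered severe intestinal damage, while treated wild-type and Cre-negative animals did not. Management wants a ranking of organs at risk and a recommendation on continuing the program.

Lesions in an induced mutant record the effects of the allele together with those of the induction procedure. E3-dead MDM2 leaves p53 abundant and ready to respond, and tamoxifen in oil placed in the abdomen is suspected of supplying the stress that sets it off. Controls lack that sensitivity, so their health does not clear the procedure. A ranking built on these data could wrongly put the intestine first and end a viable program.

The team should rebuild the evidence before deciding.

1. **Repeat induction subcutaneously.** This is the decisive step. Obtain approval and pilot a few mutants and Cre-positive wild-type littermates of both sexes. For mice above 20 g, use 3 mg on the first day and 2 mg on each of the next three, equal to 150 µL and 100 µL at 20 mg/mL. Vary the dorsal site and check for leakage. Compare with intraperitoneal animals at matched doses.
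2. **Verify induction.** Show comparable recombination by allele-specific PCR, ideally with a Cre reporter, and confirm p53 accumulation. Conditional Mdm2 deletion, if available, should still cause weight loss by about day 4.
3. **Follow the early response.** Weigh daily and examine tissues on days 5 and 10. Expect a passing rise of p21 in gut and spleen, with liver and pancreas responding later.
4. **Look for silent injury.** Assay plasma lipase, ALT and AST. Normal weight can hide lasting pancreatic or temporary liver damage.
5. **Extend follow-up.** Measure recombination again at termination to detect replacement by unswitched cells. Log male hernias separately, as they can appear around day 60 in any genotype.
6. **Rank the injuries that remain.** If gut damage disappears at equal recombination, it is poor grounds for cancellation, although sensitivity to added stress deserves attention. The pancreas may become the leading concern.

Evidence for long-term tolerance is sparse and reaches only about four months, so the recommendation should rest on the team's own follow-up.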